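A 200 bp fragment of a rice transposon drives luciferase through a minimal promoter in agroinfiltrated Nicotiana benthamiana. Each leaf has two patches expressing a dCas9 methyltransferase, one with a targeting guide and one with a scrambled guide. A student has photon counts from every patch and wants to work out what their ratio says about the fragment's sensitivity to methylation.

Light output reflects delivery, dCas9 binding and activity f(m) at methylation level m. If the host sets a baseline h, complete methylation changes activity by f(1)/f(h). As h approaches one, this approaches one however sensitive the fragment is. Demethylation instead exposes f(0)/f(h).

Therefore, add dCas9-TET1, trying central and terminal guides individually. Within leaves, divide its targeting/scrambled ratio by that of dead TET1 to cancel binding. Values below one mean methylation supports activity, and values above one mean repression.

High h is only tentatively supported, so measure it by bisulfite sequencing. If it nears one, test added methylation in methylation-free budding yeast.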